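Seeing a dark Pichia colony blot, I'd have assumed that the yeast's methanol-controlled gene had been induced. Apparently a strong secretor can stain just as heavily with no methanol added. Probably a little expression persists, the membrane gathers protein for hours, and the stain saturates. Withholding an input evidently needn't leave a blank.

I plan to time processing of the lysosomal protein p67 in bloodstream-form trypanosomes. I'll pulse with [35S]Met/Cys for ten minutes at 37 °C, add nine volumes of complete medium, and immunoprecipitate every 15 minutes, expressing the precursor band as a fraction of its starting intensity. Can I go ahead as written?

I'm also equating a reduced input with zero output, while measuring a product that accumulates. Even a trickle can matter then. Diluting the label corresponds to omitting methanol, and the precursor band to the membrane. Any late labeling would top up that band, and I'd report processing as slower than it is.

Some procyclic RNAi lines expressing the coat protein VSG do incorporate label for up to 30 minutes after dilution, possibly from lingering charged tRNA. For my cells and protein, that's only a suspicion. And whereas the blot needs a better negative control, I would need a real stop, because I'm measuring time.

I'll first compare chases with and without cycloheximide, trying 10–100 µg/mL final, added to the warm medium beforehand. At 0, 5, 10, 20 and 30 minutes I'll measure all p67 forms together, plus acid-precipitable counts. A sustained rise would mean continued incorporation. Unless the drug-free totals are flat, I'll start each chase with the lowest dose that stops it, after checking that later decay is unchanged.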